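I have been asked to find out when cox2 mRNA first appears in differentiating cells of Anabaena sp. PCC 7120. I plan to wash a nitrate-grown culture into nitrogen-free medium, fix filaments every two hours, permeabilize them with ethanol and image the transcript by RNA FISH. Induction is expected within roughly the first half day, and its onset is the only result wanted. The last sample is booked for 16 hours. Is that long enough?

I would need a longer run if I were following these cells to maturity. With this preparation, heterocysts give cox2 signal until about 20 hours, go blank at 24 and label again at 48, so quitting at the blank would throw away mature cells I could have used. But my question concerns only the first appearance of the transcript, which comes well before that gap, while developing cells still label. Nothing at 48 hours would change the onset time. I will keep the two-hour spacing and stop at 16 hours.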